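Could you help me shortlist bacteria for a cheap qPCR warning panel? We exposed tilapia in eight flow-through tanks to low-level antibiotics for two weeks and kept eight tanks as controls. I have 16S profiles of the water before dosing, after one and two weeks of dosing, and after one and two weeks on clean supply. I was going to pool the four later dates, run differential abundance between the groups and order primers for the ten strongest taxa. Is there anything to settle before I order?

Tank water can lose an antibiotic signature within a week of washout, even when fish skin retains one, and a low dose may take two weeks to produce it. Up to three of your four dates could therefore dilute real markers and favour taxa peculiar to particular tanks.

Establish which dates carry a signal before ranking anything. Reserve two tanks per group. For the rest, calculate Bray–Curtis distances at equal depth and run PERMANOVA against same-day controls, permuting tanks. Look for treated-to-control distances exceeding both control-to-control and pre-dose distances. With twelve tanks, R² averages about 0.09 by chance.

Select markers from the last dosing day once it passes this check. Include another date only if it also diverges. Otherwise, record washout water as having no detectable disturbance and leave the early samples out as uncertain.

In the reserved tanks, confirm that your panel's score rises with dosing and subsides afterwards. Evidence on timing is sparse, so let your own distances decide. Describe the panel as a test of current water disturbance, which cannot certify that fish have recovered.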